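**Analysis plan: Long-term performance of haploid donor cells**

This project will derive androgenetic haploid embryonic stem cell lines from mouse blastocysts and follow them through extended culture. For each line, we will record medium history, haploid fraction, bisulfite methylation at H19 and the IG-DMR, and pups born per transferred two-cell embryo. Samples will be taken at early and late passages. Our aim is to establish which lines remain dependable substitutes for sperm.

The primary analysis will include lines kept on feeders in a2i/LIF (1.5 µM CGP77675, 3 µM CHIR99021 and 1,000 U/mL LIF) from plating, with 15% serum replaced by serum-free N2B27 after one or two passages. Starting without serum is excluded because such outgrowths fail to passage. Lines left in serum longer will be reported separately, since a2i alone permits gradual imprint loss that early samples miss. Because this schedule has been tested in few lines, qualification will require high methylation at both regions in late samples as well as early ones.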